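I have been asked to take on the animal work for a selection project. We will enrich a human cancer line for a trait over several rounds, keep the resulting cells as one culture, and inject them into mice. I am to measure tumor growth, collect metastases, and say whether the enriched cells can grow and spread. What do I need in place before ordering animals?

Ordinarily I would confirm that the trait is stable, inject, and assign whatever grows to the enriched cells. The flaw is that a culture can hold its trait for months while carrying many cells genetically like the original line. In MDA-MB-231 selected for invasion, near-tetraploid cells dominate the flask yet are undetectable in almost all tumors, which arise from the parental-like remainder. I cannot predict whether our line will go that way, so I have to measure it.

First I need a marker for the two populations. DNA content will serve if their ploidy differs. If nothing natural separates them, I would start by trying barcodes in characterized clones. I will measure the shares in the actual injection batch, then in every tumor and metastasis I mean to discuss.

For DNA content, I will mince and dissociate tissue in 0.1 M citric acid with 0.5% Tween-20, filter at 50 µm, and add six volumes of 5 µM DAPI in 0.4 M Na2HPO4. On the cytometer I will exclude doublets and divide each G1 peak position by that of diploid human lymphocytes. Mouse stroma must be excluded too. It runs below the lymphocytes, but tumor cells can as well, so I cannot discard every low peak. I will ignore shifts within the coefficient of variation, about 2–4%.

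Matching peaks do not prove purity. To confirm ancestry, I will sort distinct peaks, find a copy-number difference, and look for it in the tumors.

If the enriched cells drop out, I still will not know whether they can form tumors alone. Should we need that answer, my first attempt would be to purify or clone them, retest the trait, and inject them separately.

I will order the mice once the marker works, and name as the source of each lesion only the cells I find in it.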